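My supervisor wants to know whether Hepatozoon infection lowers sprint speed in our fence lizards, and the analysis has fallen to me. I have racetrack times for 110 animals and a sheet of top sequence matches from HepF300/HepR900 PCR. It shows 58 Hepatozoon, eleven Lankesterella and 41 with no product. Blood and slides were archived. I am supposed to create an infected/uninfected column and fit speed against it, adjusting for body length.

A quick recode would put eleven lizards in the uninfected group without evidence that they belong there. HepF300/HepR900 favor eimeriorinids like Lankesterella over Hepatozoon when they share a host, and the resulting trace can look like a single infection. If doubly infected lizards are slow, I would drag down my comparison group and could hide a real effect.

The infection column therefore comes before the model.

1. I will retrieve the blood, which detects Hepatozoon better than tail tissue, along with the slides.

2. I will code the eleven as positive for Lankesterella and unknown for Hepatozoon.

3. Each will get a hemogregarine-specific HEMO PCR or melt-curve qPCR. Visible gamonts also establish hemogregarine infection, but moving an animal to "not detected" takes a negative result from the new molecular assay.

4. I will ask to extend qPCR to everyone, since faint infections among the 41 blanks may mislabel even more animals. The setup is DNA at 10 ng/µl, plasmid standards spanning 5 to 500,000 copies, and a cutoff where replicates begin to disagree by over one cycle.

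5. I will compare melt curves with our controls and sequence any extra peak. Mixed samples stay out of any analysis of speed against parasite load, because their signal sums two products.

6. I will tabulate each parasite by method and count every verified positive. Detected prevalence lies between positives/total and (positives + unresolved)/total, presently 58/110 to 69/110.

Only then will I fit speed, coding any unresolved lizards first as infected and then as uninfected to see whether the answer moves. Lankesterella can be a covariate, though an imperfect one, as Hepatozoon-only results do not rule it out. Support for the primer bias is slim, so any claim about double infections will need a check on prepared mixtures.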